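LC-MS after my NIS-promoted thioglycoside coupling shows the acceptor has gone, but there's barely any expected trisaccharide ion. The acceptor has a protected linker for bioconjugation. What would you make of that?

My best bet is that the promoter has modified the linker, so the acceptor, and any trisaccharide formed, now has a different mass. Check what the protected group is. Thioacetates, trityl thioethers and alkenes are vulnerable to NIS, while Boc and acetals can be lost to the acid cocatalyst. An azide or Cbz-protected amine usually survives, which would make this explanation less likely.

First make sure the product isn't simply being missed. Protected trisaccharides often ionize poorly and elute very late, so extend the organic wash and look for sodium, ammonium and doubly charged ions. A clean new TLC spot with sensible NMR would justify isolating it.

Then search from both the acceptor and product masses. Gains of 16, 32 or 48 suggest sulfur oxidation, 126 or 144 iodine incorporation, and losses of 42 or 100 acetyl or Boc cleavage. Look for disulfide dimers too, and for acceptor plus 72 if you used TMSOTf. The quickest decisive test is to treat a milligram of acceptor with the promoter without donor, alongside an acid-only control.

If NIS is responsible and the linker is a thioester, try preactivation on a small scale. Treat the donor alone at −78 °C with 3 equivalents of AgOTf and 1.0 of p-toluenesulfenyl chloride, adding the acceptor only once TLC shows no donor, so the thioester meets no unspent promoter. If that fails, or for other NIS-sensitive linkers, switch to an imidate donor with 0.1 equivalent of TMSOTf, or carry a chloroalkyl or azidoalkyl linker and convert it afterward. If acid alone does it, use 0.05 to 0.1 equivalent near −40 °C and quench cold with triethylamine.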